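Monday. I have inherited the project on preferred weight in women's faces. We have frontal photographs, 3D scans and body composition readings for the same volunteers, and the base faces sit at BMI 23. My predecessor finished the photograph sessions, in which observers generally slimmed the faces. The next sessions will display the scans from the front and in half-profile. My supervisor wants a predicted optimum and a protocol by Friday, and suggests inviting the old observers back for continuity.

I should have each observer adjust both formats and measure the difference before carrying any optimum across. With young men's faces, two-view 3D tends to come out around one and a half BMI units heavier than frontal photographs, enough to cancel apparent slimming from 22. Swapping observers or prototype faces does little there, so bringing the old panel back would not make the old number transferable.

That offset has a thin basis, and I have both a different sex and a different starting weight. For Friday I will look for data on women's faces in our 3D format. Failing that, I will say the optimum is open and slimming may not recur.

First I need matched stimuli, with fat and muscle separated because BMI lumps them together. I will rank the volunteers on each, adjusting for age, height and the other component, and average about ten faces per extreme. Then new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype), in fifteen steps across ±4 units.

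The essential part is randomizing the format blocks within observers. My offset will be the average of each person's scan mean minus their photograph mean, with an interval. I will test each format against 23 before combining anything, or the photographs could make leanness look universally preferred. If we want to distinguish viewpoint from rendering, I will add front-only scans.

Any question about instructions, such as short-term versus long-term attractiveness, gets a contrast within each format and an interaction test.

What if the scans average 23? Random responding would do that too. I will look at the raw settings and, if they are diffuse, shift the range to see whether the mean follows its midpoint. Whatever happens, I cannot say which display better reflects meeting someone in person.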